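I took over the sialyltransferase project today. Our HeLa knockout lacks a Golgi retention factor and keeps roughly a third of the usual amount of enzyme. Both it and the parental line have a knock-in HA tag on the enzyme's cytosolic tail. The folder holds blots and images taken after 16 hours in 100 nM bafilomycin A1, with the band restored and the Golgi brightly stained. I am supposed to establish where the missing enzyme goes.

I can't read a destination from those pictures. The pump that bafilomycin inhibits also acidifies the Golgi and endosomes, so enzyme bound for lysosomes may have stalled before leaving. The restored band fits either blocked delivery or blocked digestion.

What I need most is a blot of lysosomes from cells that never saw bafilomycin. I'll grow two sets of parental and knockout cells, leaving one untreated and giving the other E64d, leupeptin and pepstatin A for the final 24 hours. Without that second set, rapid digestion could pass for absent delivery.

For isolation, I'll feed dextran-coated magnetite for 24 hours, chase for 24, homogenize without detergent and run the postnuclear supernatant over a magnetic column. GM130 and calnexin will report Golgi and ER contamination.

I'll compare precursor, mature enzyme and fragments between genotypes, normalized to LAMP1. Some enzyme can be lysosomal even in parental cells, so in untreated knockouts I'm looking for an increase accompanied by fragments. If the level falls instead, I'll still hunt for fragments and ask whether the inhibitors raise it. Untreated whole-cell lysates also need long exposures with the bottom of the blot kept, since HA may survive on small membrane stubs.

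Both sets get stained for HA and LAMP1, although a digested epitope will be invisible. Cells lacking the enzyme will define background, because antibody artifacts can resemble Golgi dots. For bafilomycin images, I'll divide Golgi and lysosomal signal separately by whole-cell signal, then read those ratios alongside whether the drug reduces fragments. If this enzyme is normally cleaved, I'll inhibit its processing protease and isolate again to see whether delivery requires cleavage.

My report must say that the exit block is inferred from localization and varies between lines. Protease inhibitors don't reveal cargo in every line either, so finding nothing would leave the question open.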